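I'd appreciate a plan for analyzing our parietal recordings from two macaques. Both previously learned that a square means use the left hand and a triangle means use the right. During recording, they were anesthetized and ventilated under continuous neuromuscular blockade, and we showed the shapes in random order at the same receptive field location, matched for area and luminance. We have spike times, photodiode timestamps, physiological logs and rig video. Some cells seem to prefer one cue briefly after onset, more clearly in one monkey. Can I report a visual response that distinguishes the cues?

The standard approach is to compare firing between cues and call the difference visual. Its weakness, in an animal waiting to respond, is that each cue can provoke a different twitch below the stillness threshold. The resulting commands or feedback can mimic a sensory burst, which is why one would ordinarily decode the instruction from each animal's residual motion first.

Your monkeys were anesthetized and under neuromuscular blockade, so they were not performing the task and could neither twitch nor tense a hand. The standard comparison is appropriate, and you have no need to decode the video.

1. Align spikes to the photodiode timestamps so that display delays do not distort latency.
2. Exclude poorly isolated units and periods of unstable physiology, using criteria that ignore which cue was shown.
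3. Fix a response window, such as 40 to 200 ms, and an equally long pre-stimulus baseline. Avoid choosing the window where the cue difference looks largest.
4. Calculate each neuron's baseline-subtracted rate on every trial, then take the difference between the square and triangle means.
5. Test that difference by permuting cue labels within recording blocks, and control the false discovery rate across neurons at 5%.
6. Plot the average response to each cue with confidence intervals to show when the preference begins and ends.
7. Report effect sizes and the proportion of selective cells for each monkey. If they differ, examine recording sites, receptive field coverage and anesthetic depth.

If the differences hold up, report them as visual responses that distinguish these two stimuli under anesthesia. Whether the same cells help select a hand is a separate question that requires recordings during behavior.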